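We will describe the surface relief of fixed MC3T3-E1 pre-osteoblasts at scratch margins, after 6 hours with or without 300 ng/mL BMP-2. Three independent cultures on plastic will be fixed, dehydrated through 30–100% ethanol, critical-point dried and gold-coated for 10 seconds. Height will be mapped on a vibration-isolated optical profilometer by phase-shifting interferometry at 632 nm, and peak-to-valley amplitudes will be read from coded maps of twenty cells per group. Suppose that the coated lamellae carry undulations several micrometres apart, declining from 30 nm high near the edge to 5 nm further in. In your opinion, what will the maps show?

Let's start with the scale. In reflection, a height change h shifts the phase by 4πh/λ, so 30 nm gives about 0.6 radians and 5 nm gives about 0.1. Both are comfortably measurable on an isolated instrument, whose noise is typically around a nanometre or less. They also lie well below the 158 nm step between adjacent pixels that makes unwrapping ambiguous, and a suitable objective will resolve spacings of several micrometres.

Now we ask whether phase really represents height. The conversion assumes that the phase shift on reflection is the same at crest and trough. Ten seconds of sputtering probably leaves only a few nanometres of gold, whose optical response could differ between cell and bare plastic. That could bias the apparent step at the cell boundary. But we are comparing neighbouring points on one gently sloping lamella, with essentially the same coating, so that offset should cancel.

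Gold this thin also transmits light, so could we be seeing the dish underneath? That error would not cancel, because it varies with cell thickness. To dominate, though, the buried reflection would have to rival the top one. Dried cell material has an index of roughly 1.5, close to polystyrene at 1.59, and that interface has no gold on it. We get a reflected amplitude of roughly 0.03 there, against 0.2 or more at the coated surface. This could distort local amplitudes by roughly 10–20%, or more where drying leaves the cell porous, but it is unlikely to erase or reverse a sixfold decline.

So we should expect the maps to show the undulations at their true spacing, fading from about 30 nm near the edge to about 5 nm further in, with the smallest being least precise. We should read amplitudes within the lamellae after removing their overall slope, avoiding the cell boundary and steep nuclear region.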